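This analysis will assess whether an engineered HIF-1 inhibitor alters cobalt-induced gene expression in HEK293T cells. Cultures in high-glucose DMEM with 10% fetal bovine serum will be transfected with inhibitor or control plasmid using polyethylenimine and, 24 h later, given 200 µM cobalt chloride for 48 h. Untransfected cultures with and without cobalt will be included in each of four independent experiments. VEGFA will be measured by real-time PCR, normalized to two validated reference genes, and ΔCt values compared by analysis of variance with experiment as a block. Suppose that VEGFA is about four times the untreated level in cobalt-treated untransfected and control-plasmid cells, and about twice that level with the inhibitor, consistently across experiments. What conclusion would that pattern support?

The pattern would support the conclusion that the inhibitor partially suppresses cobalt-induced VEGFA expression, consistent with reduced HIF-1 activity. A fall from four times to twice the untreated level halves expression, which is about one PCR cycle, and removes about two thirds of the rise above baseline.

Cobalt stabilizes HIF-1α, and VEGFA is a direct HIF target, so the fourfold induction is the expected response. Its equal size in untransfected and control-plasmid cultures shows that polyethylenimine and plasmid DNA do not account for the reduction.

Exposure to 200 µM cobalt for 48 h may stress the cells and cost some viability. To explain the difference, however, that toxicity would have to fall selectively on the inhibitor cultures and lower VEGFA relative to two validated reference genes. Both plasmid groups receive the same cobalt exposure and transfection procedure, simple cell loss is removed by normalization, and the controls remain able to induce VEGFA strongly. Cobalt toxicity therefore does not change the reading.

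The remaining induction is unsurprising, because transient transfection does not reach every cell and VEGFA also responds to factors other than HIF-1. The result will be reported as the inhibitor versus control-plasmid contrast in ΔCt from the blocked analysis, converted to a fold change with its confidence interval. Provided that interval excludes no change, as a consistent one-cycle shift should ensure, we will conclude that the inhibitor lowers VEGFA mRNA by about half in cobalt-treated cells.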